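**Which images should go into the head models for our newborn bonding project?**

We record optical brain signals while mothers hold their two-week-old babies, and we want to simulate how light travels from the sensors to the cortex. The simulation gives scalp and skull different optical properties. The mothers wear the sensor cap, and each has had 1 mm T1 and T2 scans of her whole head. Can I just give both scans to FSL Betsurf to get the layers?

Most people would start by running Betsurf with T1 and T2 together, and that is the right choice here.

The time to hesitate is when you are extracting the outer scalp from a baby's own MRI, at around 32 to 44 weeks postmenstrual age. There the extra contrast can make the fit considerably worse, and thresholding the T1 is a better starting point. In your project, the heads being modelled belong to the mothers, so that concern does not apply. Your simulation also needs the skull as a separate layer. Bone and cerebrospinal fluid both look dark on T1, whereas the fluid is bright on T2, which helps Betsurf place the inner skull.

For each mother, use `bet` with the `-A2` option followed by her T2 filename. This registers the images and produces inner skull, outer skull and outer scalp surfaces. View them over the scans in all three planes, paying particular attention to the area beneath the cap. Once the alignment and boundaries look right, label the layers and assign their optical properties.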